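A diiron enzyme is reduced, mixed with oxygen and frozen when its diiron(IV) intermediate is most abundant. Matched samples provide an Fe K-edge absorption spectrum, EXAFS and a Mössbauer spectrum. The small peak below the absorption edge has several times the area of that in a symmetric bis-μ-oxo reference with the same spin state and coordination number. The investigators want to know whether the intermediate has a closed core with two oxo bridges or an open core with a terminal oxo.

The pre-edge comes from 1s-to-3d transitions, which are dipole forbidden at a centrosymmetric iron. Short, covalent, unevenly arranged bonds mix 4p character into the 3d orbitals, and intensity grows with that admixture.

Nothing in this argument requires the oxygen to be terminal. Pulling both bridges toward one iron can raise a closed core's calculated area about fourfold, into the open-core range, without changing spin state or coordination number. The excess over the reference therefore establishes only that at least one iron is strongly distorted.

It follows that three kinds of candidate are needed: symmetric closed, distorted closed and open. Optimize each within the protein, varying terminal protonation and hydrogen bonding, since both alter intensity.

Two physical consequences separate them. First, two oxo bridges hold the irons close even when the bonds are uneven. Compare each model with the EXAFS Fe–Fe distance, expecting roughly 2.8–3.0 Å for closed cores and 3.2 Å or more for open ones.

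Second, drawing the bridges toward one iron makes the irons electronically different. Simulate each Mössbauer spectrum with both calculated isomer shifts, good to about 0.1 mm/s, and the experimental quadrupole splitting, since calculated splittings are less reliable. One narrow doublet argues against the distorted closed core. Two doublets do not prove it, because open cores can also have unlike irons.

Then return to the pre-edge. From oscillator strengths f and energies E, calculate the area, kΣf, and weighted energy, Σ(fE)/Σf, and compare shapes too. Fit k and the energy shift to known complexes treated identically, allowing at least 10% error in area.

Accept a structure only if it alone fits everything. High intensity, similar irons and a long distance together support an open core. The fourfold figure rests on one computed model and says nothing about how common such cores are, so recalculate the ranges for your ligands and spin states.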